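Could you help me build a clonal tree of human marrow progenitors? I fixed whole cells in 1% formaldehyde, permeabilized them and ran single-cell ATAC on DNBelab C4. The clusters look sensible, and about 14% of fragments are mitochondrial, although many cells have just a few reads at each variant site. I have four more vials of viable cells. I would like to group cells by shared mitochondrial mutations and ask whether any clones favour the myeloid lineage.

Most people would sequence deeper, but that pays to reread a library poor in mitochondrial DNA. Formaldehyde performs badly on C4, possibly because crosslinks obstruct the polymerase. Thaw another vial and fix washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice. Wash in cold PBS, permeabilize with 0.1% NP-40 without Tween-20 or digitonin, wash and tagment. The mitochondrial share should rise severalfold. Evidence is limited, so compare coverage with your existing library at matched depth before building the tree, since missed variants split real clones.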